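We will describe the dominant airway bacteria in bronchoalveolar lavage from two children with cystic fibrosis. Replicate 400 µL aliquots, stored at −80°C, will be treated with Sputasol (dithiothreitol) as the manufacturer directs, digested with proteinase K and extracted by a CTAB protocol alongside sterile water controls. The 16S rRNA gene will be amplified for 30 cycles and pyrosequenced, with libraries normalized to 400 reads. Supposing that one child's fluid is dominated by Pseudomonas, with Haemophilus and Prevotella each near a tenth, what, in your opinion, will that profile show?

If this profile came out wrong despite clean water controls and agreeing replicates, where would I look? My first suspect would be lysis, since a blank cannot reveal cells that never opened. Proteinase K and CTAB without bead-beating can under-recover tough Gram-positive organisms such as Staphylococcus, which matters in cystic fibrosis. But Pseudomonas, Haemophilus and Prevotella are all Gram-negative and lyse readily, and dithiothreitol helps release them from mucus. Any cells damaged by freezing still contribute DNA, provided their fluid is carried into the extraction. Displacing Pseudomonas would take a severalfold selective loss, which I have no reason to expect.

Next I'd suspect amplification, because blanks cannot show primer bias or differences in 16S copy number. These genera carry roughly four to six copies, and standard broad-range primers amplify all three. That could move a tenth to perhaps 15 percent, but would hardly overturn the ranking.

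Finally, could 400 reads be too few? A genus at a tenth should give about 40 reads, with a standard deviation of about six, so neither minor genus would be missed. Only organisms below about one percent would be detected unreliably.

I therefore expect the profile to show what is there: Pseudomonas clearly dominant, with Haemophilus and Prevotella each near a tenth, roughly 7 to 13 percent from sampling alone and somewhat wider with amplification bias. I wouldn't rank those two against each other, but the method should describe this child's dominant bacteria correctly.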